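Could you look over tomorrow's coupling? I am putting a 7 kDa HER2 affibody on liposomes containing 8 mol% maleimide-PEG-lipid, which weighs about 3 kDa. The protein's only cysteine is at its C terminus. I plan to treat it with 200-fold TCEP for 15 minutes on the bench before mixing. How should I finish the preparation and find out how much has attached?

Spin out the TCEP and mix the affibody with the liposomes immediately, while its thiol is still free. Your planned conditions can stay. They would be risky for a nanobody, whose internal disulfide can open and pick up two extra lipids, but a protein with one cysteine has no such bond. Couple at pH 7.4 for 2 hours at room temperature and overnight at 4 °C, then quench with cysteine. Run SDS-PAGE before dialysis, expecting conjugate around 10 kDa, and report its intensity divided by conjugate plus free protein.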